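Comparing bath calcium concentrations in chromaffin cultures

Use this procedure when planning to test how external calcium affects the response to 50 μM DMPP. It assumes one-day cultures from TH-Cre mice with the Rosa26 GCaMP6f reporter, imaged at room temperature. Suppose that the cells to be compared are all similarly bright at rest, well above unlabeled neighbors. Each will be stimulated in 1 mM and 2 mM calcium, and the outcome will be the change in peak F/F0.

Standard F/F0 analysis is appropriate. TH-Cre labeling is patchy, and trouble arises when a sample includes barely fluorescent cells, whose DMPP ratios are seven- to eightfold smaller despite similar kinetics. Such cells need an indicator check, and Sox10-Cre is the choice for complete labeling. Here every cell is bright, and bright TH-Cre cells respond about as strongly as Sox10-Cre cells.

1. Keep illumination and camera settings constant, so that recordings remain comparable.
2. Alternate the order of the two solutions between dishes and allow recovery between pulses, so that desensitization does not favor one condition.
3. Subtract a cell-free region from each trace to remove camera offset and light from the bath.
4. Average the frames just before each pulse to obtain a stable F0, and divide the peak by it.
5. Calculate the difference between conditions within each cell, then average by mouse, because cells from one animal are not independent replicates.

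Analyze these cells as one group and report the paired comparison, without adding a saturation step.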